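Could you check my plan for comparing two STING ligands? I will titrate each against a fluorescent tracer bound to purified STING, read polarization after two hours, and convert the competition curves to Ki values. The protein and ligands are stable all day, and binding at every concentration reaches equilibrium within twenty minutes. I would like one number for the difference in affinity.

Most people would divide one Ki by the other, and here that is correct. Such a ratio can depend on the clock when binding is still developing, or when cells are building up a reporter in response to compounds that act at different speeds. Your mixtures reach equilibrium well before the two-hour reading and remain stable, so waiting longer would return the same affinities.

Fit full competition curves in independent repeats and calculate Ki_B / Ki_A for each. Keep your single reading, and report the geometric mean ratio with its confidence interval.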